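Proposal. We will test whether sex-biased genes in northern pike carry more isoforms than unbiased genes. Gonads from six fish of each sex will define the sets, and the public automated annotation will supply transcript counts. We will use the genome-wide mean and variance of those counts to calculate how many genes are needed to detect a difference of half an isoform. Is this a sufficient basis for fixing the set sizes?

Review. The calculation takes the spread of a database field to be the spread of the thing itself. When stored values cannot exceed some threshold, both their mean and their variance are too small, and real contrasts are usually compressed. Adding observations does not recover what was never stored.

If pike counts are restricted in this way, a true gap of half an isoform could appear much smaller, and an apparently well-powered study could return a misleading negative. I raise this as a possibility because Ensembl release 112 lists at most ten transcripts for Atlantic salmon genes, probably as an artefact of annotation.

Please tabulate the entire pike annotation before fixing any sizes. A smoothly thinning tail would answer my concern. A sharp cutoff, especially a crowded one, means that the last value should be treated as open-ended. In that event, plan to report each set's fraction at the cutoff, remove those genes from both sets before calculating means, and redo the power calculation for the narrower question about genes below it.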